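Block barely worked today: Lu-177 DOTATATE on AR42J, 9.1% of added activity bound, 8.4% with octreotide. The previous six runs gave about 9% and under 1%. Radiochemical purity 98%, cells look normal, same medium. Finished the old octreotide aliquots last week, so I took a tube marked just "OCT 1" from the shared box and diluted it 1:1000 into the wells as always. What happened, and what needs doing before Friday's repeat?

The tube is almost certainly the problem, since total binding is unchanged. My bet is that "1" meant 1 µM rather than 1 mM, giving 1 nM in the wells, too little to block properly. It could also be degraded or a different compound.

Before Friday, make a 1 mM stock from octreotide powder and freeze aliquots labeled with name, concentration and date. Unlabeled DOTATATE or clinical octreotide injection also works at 1 µM final. Set the mystery tube aside, ask whose it is, and record today's run as a failed blocking control.

On Friday, run triplicates with no block, fresh block and, for confirmation, "OCT 1". Fresh stock should put you back under 1%. If it doesn't, check cell-free wells for tracer sticking to plastic.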